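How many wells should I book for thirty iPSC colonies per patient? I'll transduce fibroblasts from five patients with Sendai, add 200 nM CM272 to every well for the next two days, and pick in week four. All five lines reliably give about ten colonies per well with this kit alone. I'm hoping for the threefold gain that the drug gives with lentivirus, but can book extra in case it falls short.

Patient variation usually dominates this calculation, but your five lines already behave alike.

What your margin assumes is that an addition can, at worst, be somewhat unhelpful. That fails when the addition provokes the host against the carrier on which everything depends. Every well then shares the same fault, and replication doesn't average it away.

Your carrier must keep replicating its RNA, and CM272 turns on interferon response genes. Probably for that reason, though the evidence is slim, the drug can abolish colonies when it follows Sendai. Your forecast of thirty per well could really be zero, for all five patients.

No number of treated wells is a safe booking. Remove CM272 and book four wells per patient, twenty in all, which should give about forty colonies each. If you want the drug's benefit, switch to episomal plasmids, treat after transfection, and measure that system's yield against vehicle before sizing the run.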